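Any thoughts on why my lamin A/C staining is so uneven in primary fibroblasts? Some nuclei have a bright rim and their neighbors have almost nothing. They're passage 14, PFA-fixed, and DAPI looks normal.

My best bet is uneven antibody access, since PFA can mask lamin A/C epitopes. Fix for just 10 minutes in 4% PFA, then permeabilise with 0.5% Triton X-100 for 10 minutes. Alongside, try methanol for 10 minutes at −20°C. If either evens out the staining, you have your answer.

If the dim cells are in patches, suspect drying or poor coverage, and use more antibody solution in a humid box.

Real variation is also possible, as lamin A/C staining changes with cell spreading and passage 14 cultures can be quite mixed, although near absence would be unusual. Should the pattern survive both fixations, try an antibody against a different epitope and compare an earlier passage at matched density. Lamin B1 makes a poor control here because it falls in senescent cells.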